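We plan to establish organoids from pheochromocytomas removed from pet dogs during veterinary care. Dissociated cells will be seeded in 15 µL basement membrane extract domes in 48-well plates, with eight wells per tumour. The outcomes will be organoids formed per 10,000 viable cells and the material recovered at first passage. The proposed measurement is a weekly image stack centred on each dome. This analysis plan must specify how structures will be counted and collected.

The imaging area will be decided from the cultures themselves. In first platings of adult human pheochromocytoma, organoids emerge outside the dome, and cells inside often contract into a dense cluster. Whether canine cells do this is not established. If they do, centred stacks and gel-only collection would understate both outcomes.

1. For each tumour, three wells will be scanned wall to wall at 4× on the day of plating, including the floor and the depth of the gel. We will record the dome outline and any aggregates already present.
2. These scans will be repeated weekly until first passage, since an empty floor early on does not exclude later growth. Until the imaging area is settled, we will save equivalent images of the other wells.
3. Medium will be changed two or three times weekly by gentle withdrawal from a clear area. It will be examined for organoids before disposal.
4. Outside organoids, inside organoids and dense clusters will be entered as separate counts. One size threshold will be fixed in advance, and aggregates present at plating will be excluded.
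5. If any structures arise outside the original outline, whole-well counting and handling will continue for that tumour. If growth remains inside throughout, dome-only counts will be used for that dog and passage.
6. Formation will be calculated as 10,000 × (outside organoids + inside organoids) ÷ viable cells seeded. Clusters will be reported alongside this figure, which will be described as organoid formation rather than tumour yield.
7. Where outside growth is found, we will retain the medium, rinse the surrounding floor and then dissolve the dome. A final scan will locate anything still to be collected.

If the scans cannot be completed for a tumour, we will harvest its entire wells and retain both organoids and clusters.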